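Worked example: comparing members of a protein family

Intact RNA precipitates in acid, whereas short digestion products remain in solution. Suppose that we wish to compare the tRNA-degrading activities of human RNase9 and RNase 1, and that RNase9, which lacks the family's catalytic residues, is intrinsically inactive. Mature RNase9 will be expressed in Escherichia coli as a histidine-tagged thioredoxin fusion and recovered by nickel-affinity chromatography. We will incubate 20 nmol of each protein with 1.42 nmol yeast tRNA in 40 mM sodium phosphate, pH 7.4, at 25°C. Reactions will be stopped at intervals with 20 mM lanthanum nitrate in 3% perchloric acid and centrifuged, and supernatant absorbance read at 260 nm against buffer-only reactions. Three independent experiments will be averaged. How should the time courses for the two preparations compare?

RNase 1 should give a rapid rise in absorbance to a plateau, while the RNase9 preparation should stay at or close to the buffer-only baseline.

RNase 1 uses two histidines and a lysine to cleave RNA after pyrimidines. Here there are about 14 enzyme molecules for every tRNA, so digestion will probably be complete by the first sample. The short fragments remain in the supernatant and absorb at 260 nm. RNase9 cannot carry out this chemistry, so its tRNA stays long and is pelleted by the acid and lanthanum. Binding alone would release nothing.

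We might wonder whether E. coli ribonucleases surviving the nickel column could make RNase9 look active, especially since 20 nmol of fusion is roughly 0.7 mg of protein. To do so, they would have to make many cuts in a substantial share of about 100 nmol of RNA nucleotides, because a tRNA that has merely been nicked still precipitates. Many of the host's ribonucleases need magnesium, which this buffer does not supply. RNase I needs no metal, but it is a minor cell protein with no histidine tag, and most should pass through a well-washed column. A remaining trace could cause a slow upward drift during a long incubation, but it could not approach the rate given by 20 nmol of RNase 1. Such a drift would not be evidence of catalysis by RNase9, and it would leave the comparison intact.

The averaged plot should therefore show two widely separated curves. If the tRNA is fully digested, the RNase 1 plateau reflects the amount of substrate supplied, and the reaction will be too fast to yield an initial rate. The nearly flat RNase9 curve supports the conclusion that it lacks the tRNA-degrading activity of RNase 1.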